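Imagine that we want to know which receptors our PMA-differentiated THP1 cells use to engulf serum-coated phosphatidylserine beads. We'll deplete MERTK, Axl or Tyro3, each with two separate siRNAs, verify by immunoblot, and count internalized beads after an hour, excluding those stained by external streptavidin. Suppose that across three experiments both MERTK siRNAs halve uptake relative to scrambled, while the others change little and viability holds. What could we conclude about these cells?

Let's first ask whether the drop could arise without MERTK being involved. An off-target effect would have to halve uptake with two different sequences, while the other siRNAs did little and viability held. That is unlikely, particularly with depletion confirmed by immunoblot. Excluding streptavidin-stained beads also means we are counting engulfment rather than surface attachment.

The negative results need a little more thought. Serum supplies mainly protein S as the bridge between phosphatidylserine and these receptors, with far less Gas6. Protein S activates MERTK and Tyro3, whereas Axl depends on Gas6, so our coating may give Axl little opportunity. That would matter if we claimed Axl could never support engulfment, but we are asking about these particular beads.

We also have partial depletion to consider. Residual protein or overlap between receptors could hide a small Axl or Tyro3 contribution. Likewise, the remaining half of uptake could come from leftover MERTK or from other routes, such as integrins and complement receptors. Neither possibility undermines the MERTK effect, although we cannot say it carries exactly half the traffic.

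We can conclude that MERTK is needed for efficient uptake of serum-coated phosphatidylserine beads by these PMA-differentiated THP1 cells, and is the main contributor among the three receptors tested. Depleting it cuts one-hour uptake by about half, while Axl and Tyro3 show no substantial individual requirement under these conditions.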